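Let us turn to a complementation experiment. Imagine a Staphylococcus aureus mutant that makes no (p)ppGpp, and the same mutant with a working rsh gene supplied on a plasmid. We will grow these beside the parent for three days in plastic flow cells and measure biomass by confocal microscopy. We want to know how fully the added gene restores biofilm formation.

Rescue is measured from the mutant's baseline, so look closely at that baseline. In at least some S. aureus strains, these mutants leave just residual aggregates after three days and a flush. Count every cell and you may be crediting the mutant with biofilm it never built. Wash first and you may be destroying weak biofilm, making the rescue look more dramatic.

So mark fields in all three strains. With the pump at its growth setting, take a short movie and a stack. Cells that drift are unattached. Now give every channel the same flush, far faster than before but gentle enough for the parent's structures, and revisit your fields. A stationary clump that has gone was easily dislodged, and you cannot say whether it had ever attached.

Divide mutant biomass and complemented biomass by parent biomass at each stage. If those ratios barely move, you can leave out the flush next time. If either falls, show both stages. We will call the rescue complete when the complemented strain resembles the parent both before and after flushing.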